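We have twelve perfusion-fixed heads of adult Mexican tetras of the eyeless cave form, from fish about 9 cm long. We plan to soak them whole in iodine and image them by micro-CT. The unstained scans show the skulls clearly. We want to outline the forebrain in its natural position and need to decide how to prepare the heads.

Iodine creates contrast by absorbing X-rays, particularly those of lower energy. Eye lenses collect so much that they harden the beam, which can falsely darken nearby brain. That is why both are normally extracted through small cuts at the corneal margin before staining, leaving the eye cups.

These adult cavefish have no lenses, so that cause is absent. Stain the heads whole as planned, with skulls closed. Start with four days in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), renewed daily, and scan at each change to judge penetration.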